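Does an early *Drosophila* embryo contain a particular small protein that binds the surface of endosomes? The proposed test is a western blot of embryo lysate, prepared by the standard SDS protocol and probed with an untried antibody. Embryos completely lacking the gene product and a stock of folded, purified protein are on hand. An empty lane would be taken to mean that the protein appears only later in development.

Start from what produces a band. Within the linear range,

specific signal = amount loaded × response per unit of protein.

The response depends on gel entry, transfer and antibody binding after sample preparation. An empty lane can thus reflect either little protein or little response. Standard boiling can take the response below detection, as it does for the small membrane-associated protein ComFC of *Helicobacter pylori* with one antibody. For the fly protein, the effect of heat has to be measured.

To isolate it, hold the amount constant. Make cold lysate with protease inhibitors, add SDS buffer, boil half, and promptly run equal loads together. The amounts cancel:

boiled signal ÷ unboiled signal = boiled response ÷ unboiled response.

This ratio reveals a loss without identifying its cause. Treat null lysate identically to identify the specific band, because unboiled protein may migrate anomalously.

Two blank lanes give no ratio and no conclusion, so estimate sensitivity by spiking the folded protein into unboiled lysate. Otherwise, boil if the heated band is equal or stronger, and omit boiling if it is weaker.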